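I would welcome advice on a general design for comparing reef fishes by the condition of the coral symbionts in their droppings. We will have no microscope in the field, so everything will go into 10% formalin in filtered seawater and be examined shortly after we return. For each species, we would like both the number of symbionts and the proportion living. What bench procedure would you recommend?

Use trypan blue on the preserved material. Settling for totals because formalin kills everything would throw away half of your question. In Symbiodiniaceae fixed this way, previously dead cells stain blue and previously living ones stay golden-brown, probably because they continue to exclude dye during a short exposure.

Note sample and fixative volumes, and put healthy and heat-killed symbionts through the same fixation and storage. Homogenize each sample for about five seconds under fume containment, collect the filtrate from 120 µm and then 20 µm mesh, and stain for five minutes at 0.16%. Make eight brightfield hemocytometer counts with a 20× objective, recognizing symbionts as round 6–12 µm cells with a prominent pyrenoid or accumulation body.

The living proportion is brown/(brown + blue). Multiply chamber concentrations by the fixative and stain dilutions to get densities, retaining zeros and using fish as replicates.

This is a workable route, although it has not been shown to outperform fresh staining. Save unfixed material for any growth test, and compare your species on estimated viability at fixation.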